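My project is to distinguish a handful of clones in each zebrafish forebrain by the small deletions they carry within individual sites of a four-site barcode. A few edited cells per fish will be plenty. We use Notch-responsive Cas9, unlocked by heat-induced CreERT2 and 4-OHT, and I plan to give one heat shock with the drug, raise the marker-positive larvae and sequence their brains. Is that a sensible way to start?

Your clone identities depend on small deletions within individual sites, and that settles the choice in favour of one shock.

A single shock causes trouble in this line when someone needs most descendants of Notch-active cells marked. Only around a fifth of mappable brain barcodes get edited, so many lineages that received the signal look as though they didn't. For that purpose, an early shock followed by 16 closely spaced pulses is the right treatment. However, it shifts editing towards deletions spanning several sites, and about a fifth of the recovered barcodes become too short to map. You would lose the very detail that separates your clones, in return for coverage you don't need.

Give your usual shock with 4-OHT, return the embryos to 28.5°C, and raise those that express the Cas9 marker. Sequence each forebrain separately, call the deletions site by site, and compare the resulting patterns within each fish. Leave unedited barcodes unassigned, without taking them as evidence that Notch was off. Keep the protocol you have proposed.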